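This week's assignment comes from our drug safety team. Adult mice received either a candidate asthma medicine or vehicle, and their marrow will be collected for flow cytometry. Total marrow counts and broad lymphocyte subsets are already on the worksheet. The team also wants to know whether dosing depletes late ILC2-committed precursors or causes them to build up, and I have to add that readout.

Either effect could escape me if most of the stage falls outside my gate. That would happen with the standard α4β7⁺ progenitor definition, because cells lose α4β7 as they acquire IL17RB. I'd be comparing only a remnant of the population between groups. Nor should I look for committed cells among IL18Rα-low events, as the receptor outlasts commitment and fades only once ST2 is present.

The worksheet will therefore specify viable single Lin⁻ CD127⁺ CD135⁻ cells, narrowed to ST2⁻ IL18Rα⁺ and finally to PD-1⁻ IL17RB⁺, with no α4β7 requirement. Multiplying their fraction of live singlets by the viable cell count per femur gives the number per femur. I'll also tabulate the PD-1⁺ IL17RB⁻ and double-positive stages to help locate any block.

This staging rests on limited evidence, and a drug might alter the markers themselves. In both groups, I'll check fluorescence-minus-one boundaries, compare α4β7 across the three stages, and confirm that sorted targets yield mainly ILC2s in culture before interpreting a difference as depletion or accumulation.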